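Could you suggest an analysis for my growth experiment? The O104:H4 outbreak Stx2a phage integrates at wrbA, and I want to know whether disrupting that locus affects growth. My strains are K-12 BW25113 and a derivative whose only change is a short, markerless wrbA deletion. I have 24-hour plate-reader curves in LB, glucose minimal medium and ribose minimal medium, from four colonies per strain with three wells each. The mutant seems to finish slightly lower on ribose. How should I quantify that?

The usual first move is to compare exponential growth rates and final densities, and it suits your experiment.

Extra work is needed when K-12 carries the outbreak prophage itself or a close relative. Such a lysogen can track its parent in plain LB, then lose turbidity early in stationary phase and finish at about 10-30% of the parent's OD. The apparent cause is induction without any added inducer, although this cannot be assumed for every Stx2a phage. Low yield then calls for the full curve and a phage-to-chromosome copy ratio in each medium. Your mutant has only a deletion at the integration locus. That prophage is absent, so you can proceed without phage qPCR.

1. Subtract the matching medium blank and plot every well. Look for bubbles, evaporation and readings beyond the instrument's linear range.

2. Fit ln(OD) against time over the exponential interval. The doubling time is ln(2) divided by the slope. If carryover from an LB starter gives two growth phases in minimal medium, fit the second.

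3. Use final OD as the yield wherever the curve has levelled off. If the ribose cultures are still climbing at 24 hours, run them longer, because slower growth can resemble lower yield.

4. Average the three wells from each colony. This leaves four biological replicates per strain in each medium.

5. Report mutant-to-parent ratios for doubling time and yield, with confidence intervals. To ask whether the effect is specific to ribose, test the interaction between strain and medium.

6. If the difference holds, restore wrbA and repeat the comparison. Recovery of the parental yield would tie the defect to that locus.

A reproducibly lower plateau can be read here as an ordinary growth defect.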